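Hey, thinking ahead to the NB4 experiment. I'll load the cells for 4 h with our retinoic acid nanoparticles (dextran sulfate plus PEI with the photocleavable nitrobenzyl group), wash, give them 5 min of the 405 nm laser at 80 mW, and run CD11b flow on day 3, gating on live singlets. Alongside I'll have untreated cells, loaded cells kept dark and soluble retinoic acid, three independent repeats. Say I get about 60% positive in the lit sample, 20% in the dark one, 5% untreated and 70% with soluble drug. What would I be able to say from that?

Let's start with the comparison that carries the claim. Lit and dark cells had the same loading and wash, so we can assign the rise from 20% to 60% to illumination. The 15 points between dark and untreated suggest some drug leakage or a modest carrier effect.

Could the laser raise CD11b by itself? We deliver 24 J, and violet light can cause oxidative stress, especially with a tight spot. But to explain this result, a single exposure would have to turn an extra 40% of cells positive three days later. NB4 cells respond strongly to retinoic acid, while light stress is much likelier to give a small shift or kill cells. The live gate removes sticky dead cells, and comparable viable counts would exclude substantial selective killing. Laser-only and illuminated empty-particle samples would tighten the attribution, but I'd expect both near background.

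Could the light destroy the drug? Retinoic acid can isomerize and degrade under this illumination, but the main isomers retain activity, and any loss would shrink our effect. It couldn't create the increase.

So, with consistent repeats, we can say that illumination triples the CD11b-positive fraction of loaded NB4 cells, most plausibly by releasing retinoic acid and driving differentiation. The response approaches that of soluble drug, at 55 versus 65 points above background, with some activity in the dark. We wouldn't claim equal potency, since the exposures differ, and terminal maturation would need morphology or a functional assay such as NBT reduction.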